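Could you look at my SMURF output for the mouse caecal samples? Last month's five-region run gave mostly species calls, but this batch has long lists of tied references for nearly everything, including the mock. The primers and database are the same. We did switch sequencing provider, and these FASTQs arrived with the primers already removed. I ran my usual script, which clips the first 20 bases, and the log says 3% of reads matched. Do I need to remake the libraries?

No, your libraries are probably fine. With the primers already gone, your script is removing 20 real bases. SMURF compares reads at fixed positions, so few match, leaving too little evidence to separate references.

Rerun the mock from the delivered FASTQs with clipping off, keeping the read length matched to your database. The match rate and species calls should recover, and you can then rerun the batch.

If they don't, align a few mock reads from each region to their references to see whether the provider removed extra bases or shortened the ends. In that case, or if your pipeline sorts regions by primer, request the untrimmed files.

For future batches, replace the fixed clip with cutadapt, which removes primers only where it finds them.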